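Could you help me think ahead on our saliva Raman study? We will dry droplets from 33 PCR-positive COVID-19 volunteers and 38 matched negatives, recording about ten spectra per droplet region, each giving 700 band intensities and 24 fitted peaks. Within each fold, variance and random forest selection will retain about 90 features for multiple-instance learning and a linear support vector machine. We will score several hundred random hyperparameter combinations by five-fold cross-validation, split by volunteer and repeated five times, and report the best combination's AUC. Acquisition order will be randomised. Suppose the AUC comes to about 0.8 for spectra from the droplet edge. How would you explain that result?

An AUC of about 0.8 would most likely reflect a real spectral difference between your positive and negative volunteers, although the figure itself will be somewhat optimistic.

With so many features and only 71 people, it is natural to ask whether tuning could produce that score from noise. For groups of 33 and 38, an uninformative classifier has an AUC of 0.5 with a standard error of roughly 0.07, or a little more under cross-validation. Your several hundred combinations use the same data and similar models, so they amount to far fewer independent attempts. Picking the best might lift pure noise to roughly 0.6 to 0.7, but would rarely reach 0.8.

The design also closes the routes by which noise usually earns very high scores. Features are selected within each fold, splitting by volunteer prevents the model from recognising individuals, and repeating the splits reduces the benefit of a lucky partition. Randomised acquisition keeps instrument drift from tracking infection status.

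The edge is a plausible place to find a signal, because drying concentrates salivary proteins there, giving strong spectra that could register the host response to infection.

I would describe the result as moderate discrimination, with a rough 95% uncertainty of ±0.1. Because the same folds chose and scored the winner, expect performance on new volunteers to be somewhat lower, perhaps in the 0.7s. Nested cross-validation would give the fairer number to publish.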